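Can a reproducible difference belong to something you never meant to add? Clotting factor X purified from plasma can carry traces of an active protease. This disturbs binding measurements on some adenovirus vectors but not others, possibly by cutting their coats. An uncounted ingredient thus masquerades as a difference between the things under study.

**Exercise**

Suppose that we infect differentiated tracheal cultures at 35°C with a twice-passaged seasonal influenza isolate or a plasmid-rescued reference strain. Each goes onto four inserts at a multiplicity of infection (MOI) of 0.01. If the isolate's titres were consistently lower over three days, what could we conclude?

**Solution**

Strain and preparation change together here, so anything carried along by one preparation will be attributed to its strain, however many replicates agree. The counterpart of the protease is probably defective particles, which escape titration and suppress growth. The protease's error has no known direction, but these particles would make the isolate look less fit. We could conclude only that this stock grows worse at this dose.

An MOI of 0.01 does not reliably exclude stock effects, since an isolate that loses there can draw level at 0.001. Repeat with both strains at 0.001, 0.01 and 0.1, at least in triplicate, choosing the lowest as the main comparison. A gap at every dose before the plateau supports a strain difference. A gap at only the higher doses probably comes from the stock.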